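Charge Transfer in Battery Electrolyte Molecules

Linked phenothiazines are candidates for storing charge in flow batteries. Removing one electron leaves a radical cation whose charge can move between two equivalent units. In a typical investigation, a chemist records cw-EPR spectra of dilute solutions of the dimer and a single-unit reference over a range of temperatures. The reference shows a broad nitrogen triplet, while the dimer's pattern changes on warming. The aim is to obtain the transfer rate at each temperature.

The conventional treatment gives each site the reference compound's nitrogen coupling and apparent line width, which wrongly treats unresolved proton splittings as constant broadening. Hopping averages these splittings and reduces their contribution by as much as √2. Simulations at the true rate are then too broad, so poor fits or overestimated rates are expected.

Agreement with a spectrum calculated from halved nitrogen couplings and unchanged widths is no safeguard. A finite rate k adds broadening of about Δω²/(8k), where Δω is the angular frequency difference between sites, and this can offset the proton narrowing. Such agreement shows neither that protons are unimportant nor that the fast limit has been reached.

A sound analysis begins with a reference monomer that includes the linker. Its resolved couplings are fitted, and the hidden ones are measured by ¹H ENDOR in frozen solution. A matching ENDOR spectrum from the dimer supports using the same values for both.

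Calculated couplings must reproduce the ENDOR spectrum, since DFT can exaggerate spin on the linker. Where necessary, the core's share of the spin is fitted, with the DFT pattern preserved within each fragment and the tensors recomputed from distributed point dipoles. Because dipolar tensors are traceless, contact terms, such as rescaled DFT values, must be added.

The largest isotropic proton couplings then join nitrogen in the exchange model, each active only while its site is occupied. With exchange made negligible, this model is fitted to the monomer at each temperature to obtain a residual width. Retaining the apparent width would include the protons twice. Finally, these widths are fixed and k alone is fitted to the dimer. Rates that increase the root-mean-square deviation by 5% indicate the uncertainty.

Two controls are needed. Near-infrared bands of monomer and dimer help exclude coherent delocalization, which invalidates the model. A similarly sized, fully delocalized dimer reveals temperatures at which tumbling broadens lines, and these are omitted from Eyring analysis. Experimental support remains narrow, so the bias should be checked by fitting with and without protons.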